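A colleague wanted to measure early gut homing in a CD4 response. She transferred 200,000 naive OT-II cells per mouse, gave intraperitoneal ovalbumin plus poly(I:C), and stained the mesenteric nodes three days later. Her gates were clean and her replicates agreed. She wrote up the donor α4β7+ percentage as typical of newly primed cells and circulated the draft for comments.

The customary approach treats a large transfer as harmless or conservative, because competition should reduce α4β7. Here, however, 50,000–200,000 cells give a higher day 3 α4β7+ fraction than 5,000. The excess vanishes by day 5, and neither CXCR5+ frequency nor relative egress detectably changes, so those checks would miss it. She should compare 5,000, 50,000 and 200,000 cells in nodes on both days, calculate high-dose minus low-dose percentages with confidence intervals, and keep the smallest usable dose. Meanwhile, her draft should describe the early value as dose-dependent.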